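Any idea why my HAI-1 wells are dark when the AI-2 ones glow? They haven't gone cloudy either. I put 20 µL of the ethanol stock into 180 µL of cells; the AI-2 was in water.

It's almost certainly the ethanol. Adding 20 µL to 180 µL gives 10%, enough to stop Vibrio growing, so the wells stay both clear and dark. Repeat with fresh cells and either fix:

- Dilute the stock at least 1:100 in medium just before use, then add your usual 20 µL, leaving 0.1% ethanol or less. About 1 µM final HAI-1 is usually plenty.
- If the stock is too weak for that, let it evaporate completely in the empty wells, then add 200 µL of cells.

Match the solvent across treatments, and include one AI-2 well with 10% ethanol, which should stay clear and dark too. If the HAI-1 wells now grow but don't glow, check that your reporter has LuxN (BB170 doesn't). Young luxM luxS cultures can also stay dim with HAI-1 alone, because their empty receptors still repress light. This varies between labs, so check whether your HAI-1 boosts low-dose AI-2 (0.1 to 0.25 µM), and try fresh stock if it doesn't.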